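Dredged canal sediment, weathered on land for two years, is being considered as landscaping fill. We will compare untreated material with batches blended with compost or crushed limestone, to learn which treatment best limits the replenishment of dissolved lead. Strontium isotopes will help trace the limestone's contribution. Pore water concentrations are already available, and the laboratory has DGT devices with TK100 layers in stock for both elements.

The primary endpoint will be Pb resupply, R = cDGT/csolution, measured with Chelex devices purchased for this purpose. The stocked devices will be deployed under identical conditions for Sr and its isotopes.

TK100 exchanges protons for cations and appears to liberate bound Pb, potentially raising R severalfold. Since amendments can alter acid buffering, they could change this artefact and distort the apparent treatment benefit. Limestone does not guarantee immunity. Treatments will therefore be compared on Chelex values alone, and TK100 Pb values will be listed as upper bounds without rescaling.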